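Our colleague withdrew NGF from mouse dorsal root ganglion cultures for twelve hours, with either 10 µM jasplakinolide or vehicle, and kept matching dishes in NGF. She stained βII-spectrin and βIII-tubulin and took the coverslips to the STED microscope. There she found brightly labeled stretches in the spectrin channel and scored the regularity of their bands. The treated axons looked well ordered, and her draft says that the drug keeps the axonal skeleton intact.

Her selection overstates protection. This dose preserves periodicity in most regions but strips spectrin from some stretches, which she would have skipped. Withdrawal alone disorders spectrin without reducing coverage. She should reselect axons by tubulin alone, staying distal because even healthy proximal axons can look poorly periodic. For all four groups, she should report periodicity and, separately, spectrin-positive length divided by total tubulin centerline length. Evidence for the gaps comes from one culture system and dose, so her dishes with both drug and NGF should supply her estimate of the loss.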